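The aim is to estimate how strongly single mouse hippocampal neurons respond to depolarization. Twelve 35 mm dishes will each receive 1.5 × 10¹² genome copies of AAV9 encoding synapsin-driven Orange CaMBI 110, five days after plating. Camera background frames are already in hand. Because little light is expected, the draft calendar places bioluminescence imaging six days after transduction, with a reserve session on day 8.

An average taken on day 6 would probably understate the response. At high expression, this sensor collects into puncta, and affected neurons remain fluorescent while giving little bioluminescence and no response. The day 8 reserve would offer no rescue.

**Schedule.** Recording moves to day 4, since aggregation can be extensive a day later. Reserve dishes will be transduced on later dates and imaged on their own day 4. Evidence for this window is limited, so we will count punctate cells at high magnification daily from day 3.

**Readiness.** We will proceed when fluorescence is diffuse and a sister dish gives bioluminescence that rises with 30 mM potassium. Dim cultures get another day only if they are faint and diffuse. Punctate cultures will be replaced, using earlier imaging or less virus.

**Analysis.** Punctate cells will be excluded before anyone views their responses, and their fraction reported. For each remaining cell, we will fit unstimulated, background-subtracted frames with an exponential decay to a plateau, divide the trace by that fit and subtract one.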